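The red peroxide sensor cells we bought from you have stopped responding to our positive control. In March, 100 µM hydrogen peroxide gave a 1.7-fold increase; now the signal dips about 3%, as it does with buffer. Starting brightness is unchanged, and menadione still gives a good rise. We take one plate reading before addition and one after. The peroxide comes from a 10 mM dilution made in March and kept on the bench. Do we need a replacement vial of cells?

You shouldn't need new cells. Your peroxide dilution has almost certainly decomposed on the bench, as dilute solutions lose strength with light, warmth and trace contamination. Unchanged brightness and a good menadione response show that the sensor is still expressed and working. The 3% dip matches buffer, so it is just an effect of adding liquid.

Make a fresh dilution from an in-date, refrigerated bottle. A 30% stock is about 9.8 M, so 10 µl in 9.8 ml of ultrapure water gives 10 mM. Keep that dark and on ice, and discard it at the end of the day. Just before use, dilute it to 1 mM in assay buffer and add 10 µl to 90 µl in the well for 100 µM. Use a simple buffer such as HBSS with HEPES, because pyruvate and serum consume peroxide.

On the next plate, compare fresh peroxide, the March dilution, buffer and menadione in triplicate. Take a baseline, then read every 30 seconds or so for 15 minutes. Cells clear a peroxide bolus while menadione keeps generating it, so a single late reading can miss the peroxide response. The time course checks this too and tells you when to take your usual reading. If fresh peroxide gives about 1.7-fold and the old solution does nothing, you have your answer.

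If the fresh dilution also fails, check the parent bottle. A nominal 10 mM solution should have an absorbance of about 0.44 at 240 nm in a 1 cm quartz cuvette, or you can dilute it into the range of a peroxide test strip. If the strength is right, check whether your medium or cell density has changed since March, and try 50 to 500 µM on washed cells.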